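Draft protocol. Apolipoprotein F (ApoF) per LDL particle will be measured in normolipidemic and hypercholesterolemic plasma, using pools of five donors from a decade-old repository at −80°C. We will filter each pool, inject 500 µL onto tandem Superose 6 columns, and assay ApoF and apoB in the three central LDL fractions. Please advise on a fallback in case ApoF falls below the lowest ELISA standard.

Comments. The draft assumes that what was bound at collection will still be bound at analysis. Treatments meant to halt a sample often merely slow it, so its composition slides from early forms towards late ones. SpyCatcher and SpyTag, protein partners that bond permanently, illustrate this: coupling seems to continue in boiled samples awaiting a gel, possibly through refolding, and inflates the apparent yield.

In your tubes the partners separate instead. After a decade, very little ApoF remains on LDL, so both groups would look depleted and a difference could vanish. Concentrating those fractions would only measure the remnant. The departed protein is known to form a peak near 96 kDa, which must be counted as originally LDL-bound. I would make the following your primary method.

1. Assay ApoF in each 1 mL fraction, starting ahead of LDL and finishing beyond albumin.
2. Mark the three peaks at the valleys, and total concentration times volume for each.
3. Combine the LDL and 96 kDa totals. Exclude the HDL-associated 470 kDa peak, which appears unaffected by storage.
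4. Calculate the reconstructed molar ratio using apoB from the whole LDL peak, because the released ApoF came from all of it.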